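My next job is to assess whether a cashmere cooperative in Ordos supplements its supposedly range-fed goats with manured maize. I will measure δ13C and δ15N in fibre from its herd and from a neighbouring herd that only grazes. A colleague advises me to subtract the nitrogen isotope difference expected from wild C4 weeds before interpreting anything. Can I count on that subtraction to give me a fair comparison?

Yes, with a locally measured offset, it removes the difference that wild forage predicts. It cannot by itself prove what the goats were fed.

I need it because wild annual C4 herbs in semi-arid northern China average about 2‰ higher in leaf δ15N than biennial and perennial C3 herbs. Weeds alone could therefore lift both fibre values. Results differ between labs, sometimes in direction, so my first task is to sample the main forage plants growing together at several unmanured sites.

I'll calculate D as C4 minus C3 δ15N, weighting species by their likely nitrogen contribution. Fibre δ13C gives each herd's C4 fraction, f. Using the plants' nitrogen concentrations, N4 and N3, I'll convert that to p = f × N4 / (f × N4 + (1 − f) × N3). From the cooperative-minus-neighbour δ15N difference, I'll subtract D × (p_cooperative − p_neighbour), carrying through all the uncertainties.

If the remainder is indistinguishable from zero, I'll report that wild forage suffices, without excluding maize. If it is clearly positive, I'll list manured feed as a candidate and investigate feed records, dunged pasture, baselines and animal condition.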